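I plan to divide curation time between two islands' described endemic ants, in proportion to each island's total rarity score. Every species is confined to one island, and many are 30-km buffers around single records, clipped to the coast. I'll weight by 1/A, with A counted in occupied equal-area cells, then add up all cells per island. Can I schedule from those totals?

Map distortion would be most people's worry, but your cells are equal in area.

Your weights do rise with something incidental, lack of records, and that can falsely favour a group, much as habit inflates exploration scores when people keep choosing a formerly rewarded option. On hotspot maps, understated ranges concentrate weight at collecting sites, which calls for broad damping, starting around 1/(A + 60,000 km²) with A in km².

But that error matters only if you care where the weight lands. A species in ten cells contributes ten tenths, and one in a thousand cells contributes a thousand thousandths. Each island's total is simply its number of described endemics, however wrong the ranges. Keep 1/A and divide the time as planned.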